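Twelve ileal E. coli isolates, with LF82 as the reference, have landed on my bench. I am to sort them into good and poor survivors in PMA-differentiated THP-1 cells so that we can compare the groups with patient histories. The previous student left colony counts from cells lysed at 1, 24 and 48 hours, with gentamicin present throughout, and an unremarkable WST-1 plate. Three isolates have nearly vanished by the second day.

What does vanishing tell me? Either those three died inside, or they came out and met gentamicin. Even a few percent escaping every couple of hours would compound substantially over two days. WST-1 won't decide it, because the healthy majority would mask occasional cells dying and spilling bacteria.

So I need to catch the escapees alive. I'll set up fresh baseline wells (L0) and separate wells for 8, 24 and 48 hours. Each later well gets two washes, the last one plated, and spends its final two hours in plain culture medium. Then I'll count colonies from all of that medium (S) and from the cells (L).

Could S just reflect growth? A flat optical density trace wouldn't reassure me with so few bacteria. I'll pilot each isolate by incubating supernatant without macrophages and plating every twenty minutes, then trim the window if numbers climb.

I'll sort on L/L0, with S/(S+L) and (S+L)/L0 in adjacent columns. Heavy shedders stay out of the poor-survivor group, although these snapshots won't tell me exactly how much of their decline comes from escape.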